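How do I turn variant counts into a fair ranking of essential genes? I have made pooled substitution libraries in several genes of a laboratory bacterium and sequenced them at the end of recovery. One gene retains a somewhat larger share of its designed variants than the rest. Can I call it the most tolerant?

You cannot tell yet. Defective variants can outlast recovery, and your leading gene may just lose them most slowly. Passage every library in exponential growth for about 15 more generations, transferring roughly 1,000 edited cells per variant. Sequence at generations 0, 5, 10 and 15 at comparable depth, and plot the fraction of edits below about ten reads. Fifteen is only a starting point, so continue if any curve still rises. Rank the genes by the fraction of designed substitutions remaining at one shared endpoint where all the curves have levelled off.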